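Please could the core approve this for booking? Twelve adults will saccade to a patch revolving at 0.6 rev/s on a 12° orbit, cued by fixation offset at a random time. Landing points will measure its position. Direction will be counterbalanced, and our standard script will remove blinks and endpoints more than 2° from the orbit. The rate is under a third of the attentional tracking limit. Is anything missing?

Anticipating the cue is a common problem, but your random timing guards against it. Your safety margin, however, belongs to a different ability from the one you record. A response may already be biased where perception is comfortable, and filtering for good responses then conceals the bias.

The patch covers 45°/s, so expect saccades of about 9°, ending 3° inside the orbit. Your script would probably discard more than half of them and leave an unrepresentative set that looks accurate.

Please revise the speed before booking. Saccades to circling targets fall short long before attention loses them. The cause is unresolved, but the shortfall appears to follow degrees per second more than revolutions. Specify a minimum gain, which is amplitude divided by radius. For 0.85, stay at or below about 20°/s, giving 0.26 rev/s at 12°. If you need 0.6 rev/s, reduce the radius to about 5°. Remove the 2° acceptance window, and pilot stationary patches plus speeds just above and below the ceiling. These figures are approximate, so check each observer's gain before fixing the final rate.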